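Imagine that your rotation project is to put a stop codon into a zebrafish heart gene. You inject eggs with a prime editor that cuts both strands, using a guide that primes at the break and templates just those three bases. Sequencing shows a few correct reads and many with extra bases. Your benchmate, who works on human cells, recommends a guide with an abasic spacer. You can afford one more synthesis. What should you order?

Order a pegRNA with a short homology arm. Between scaffold and insert template, put the reverse complement of roughly 13 bases just downstream of the cut on the PAM strand. Expect severalfold more correct alleles, probably because annealing sets the far junction.

And your benchmate's spacer? It stops the enzyme copying scaffold, but in embryos the alleles you prevent don't detectably become correct ones. Your edited reads just look cleaner. Only a few loci have been examined, so check yours, and always divide correct reads by all reads, including the unedited ones.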